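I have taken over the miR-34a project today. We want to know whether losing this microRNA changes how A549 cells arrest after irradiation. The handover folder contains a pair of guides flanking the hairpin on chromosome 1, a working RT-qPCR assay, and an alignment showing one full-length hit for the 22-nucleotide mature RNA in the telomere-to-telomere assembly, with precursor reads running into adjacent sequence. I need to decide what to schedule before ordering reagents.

Could anything keep making this RNA once I remove the hairpin? I would worry if I had been handed miR-1275 or miR-4466. Their annotations point to chromosome 6, but their sequences also turn up in transcribed ribosomal repeats that earlier assemblies barely included. I would then need to list candidates from a complete genome. Even so, I could not assume the repeats made the mature product. Different groups' findings don't agree, and I would have to check by deleting the gene and measuring the RNA.

The alignment in my folder answers the question for miR-34a. It used the mature sequence, the assembly includes the ribosomal arrays, and there is still only one hit. The precursor reads agree with it. I have no second source to chase, so the standard knockout will do.

I will order the guides, isolate clones and sequence across the deletion. Then I will compare mature miR-34a with the parental level, as I would after any knockout. I expect it to vanish, and clones in which it does will go on to irradiation.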